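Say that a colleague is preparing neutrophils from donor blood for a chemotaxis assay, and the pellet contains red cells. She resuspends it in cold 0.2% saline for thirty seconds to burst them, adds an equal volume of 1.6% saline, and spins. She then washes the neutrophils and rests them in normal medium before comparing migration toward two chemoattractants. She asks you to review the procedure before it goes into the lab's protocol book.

The procedure is fine. Dilute solutions need calibrating when they are meant to raise membrane tension. Adherent, stimulated HL-60 cells, for instance, show higher tether force at 70 mOsm but not detectably at 140, and variation between labs makes a local measurement necessary for that purpose. Her dilute saline serves only to remove red cells. The neutrophils return to isotonic medium, and her comparison makes no claim about tension. She should keep the exposure brief, restore the salt and wash as written, and enter the protocol in the book.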